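An effect that comes early can be gone by the time we measure it, and I'm writing with two examples before you order more fish.

Inhibiting dynamin, a membrane-trafficking protein, makes the larval fly gut retain fat within hours. Leave it for a day, though, and the droplets recede, possibly because absorption suffers as well. The patient experimenter may see no retention at all.

Likewise, mouse embryos lacking kidneys can acquire them from rat stem cells, but those with enough rat cells to succeed die in gestation, probably from faulty hearts. Wait until term and only failures remain. The mechanisms differ, but either delay produces a false negative.

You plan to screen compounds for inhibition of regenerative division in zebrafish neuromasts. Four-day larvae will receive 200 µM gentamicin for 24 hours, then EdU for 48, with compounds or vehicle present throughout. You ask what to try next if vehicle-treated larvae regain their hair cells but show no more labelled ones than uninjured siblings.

Your measurement also arrives a day late. The counterpart of those droplets and embryos is a spell of DNA synthesis, probably largely completed during the exposure. With it unrecorded, even an excellent inhibitor could look inert. An earlier harvest helps in my two examples, but your hair cells need time to differentiate, so it is the labelling that must come forward.

EdU introduced at washout can miss the regenerative rise, and extending it won't mark DNA already made. Add it at 500 µM with the gentamicin, then chase for 48 hours in medium free of both. Try this first without compounds, using plain medium for the chase, and begin screening only once injured larvae clearly exceed EdU-only siblings.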